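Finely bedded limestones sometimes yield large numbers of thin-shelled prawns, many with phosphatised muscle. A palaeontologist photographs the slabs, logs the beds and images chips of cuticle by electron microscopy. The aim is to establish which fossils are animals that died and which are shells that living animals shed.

Consider what each event leaves. Death leaves cuticle around muscle, whereas moulting leaves empty cuticle, often without its carapace. Decapods resorb inner cuticle before shedding, yet thin prawn moults can keep even their fine inner laminae. Since both events can leave laminated endocuticle, it cannot justify even "probable carcass". How often moults retain it is unknown.

Muscle does separate the two, so its presence means carcass. Its absence means moult only if it would have survived and been seen. Therefore confirm that comparable fossils in those beds routinely preserve it, then search well-exposed bodies in visible and 365 nm light.

Cuticle also glows, so verify emptiness with emission spectra from several 1 mm² spots through a 410 nm long-pass filter. Divide each by its maximum and compare it with local muscle and cuticle.

A verified empty body is a moult, most securely when only the carapace is missing and burial was quiet and quick, since exposed carcasses also lose carapaces. Leave other cases indeterminate, and record your evidence.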